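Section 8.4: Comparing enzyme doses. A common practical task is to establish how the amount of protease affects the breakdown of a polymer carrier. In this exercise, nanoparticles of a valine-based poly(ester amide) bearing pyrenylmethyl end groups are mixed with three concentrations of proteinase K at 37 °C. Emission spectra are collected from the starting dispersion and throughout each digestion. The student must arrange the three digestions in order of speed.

The pyrene ratio I_III/I_I is water-like in these intact particles, about 0.61, and increases to about 0.67–0.69 on hydrolysis. The fall expected for dye leaving a hydrophobic core is therefore the wrong signal to seek. Divide the 387 nm intensity by the 376 nm intensity, subtract the starting ratio, and order the doses by time to the maximum. That maximum precedes complete breakdown, and the ratio may then partly decline, so final readings can misorder the doses. Because few polymers have been characterized, verify the direction by alkaline hydrolysis.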